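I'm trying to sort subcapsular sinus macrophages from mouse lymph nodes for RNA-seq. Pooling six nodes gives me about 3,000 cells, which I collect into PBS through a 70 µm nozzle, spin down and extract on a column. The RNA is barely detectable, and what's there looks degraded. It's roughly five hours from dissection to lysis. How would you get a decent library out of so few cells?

Sort straight into lysis buffer, since the spin is probably your biggest loss. Use a 100 µm nozzle at about 20 psi and collect into 350 µl RLT Plus with 1% beta-mercaptoethanol. Vortex and freeze on dry ice.

These macrophages are fragile, so aim for under three hours, with a gentle 20 minute digestion, everything else cold, and a viability dye.

Extract on a micro column and use SMART-Seq, or a random-primed pico kit if degradation persists. Expect a few nanograms at most, so skip the NanoDrop and judge by a Pico chip and the cDNA trace. Process 3,000 B cells alongside: good RNA from those implicates macrophage damage rather than extraction.

Lymphocytes carrying CD169-positive macrophage fragments contaminate this gate, so exclude CD3, CD19, NK1.1 and IL-7 receptor positive events.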